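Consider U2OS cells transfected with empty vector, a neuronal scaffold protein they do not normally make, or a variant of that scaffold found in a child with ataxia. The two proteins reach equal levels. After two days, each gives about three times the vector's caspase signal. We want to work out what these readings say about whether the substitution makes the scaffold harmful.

Suppose a resident paralog supplies activity P, wild type adds W, and the variant adds V plus separate toxicity G. Let f be the damage from total activity, zero below a threshold. The measured gap is

D = G + f(P + V) − f(P + W).

When V is below W, D can vanish despite positive G. Removing P, if both totals then fall below threshold, leaves D = G.

So transfect vector, wild type and variant with and without paralog knockdown, normalizing to each arm's vector. Death persisting only with the variant supports toxic gain of function. This model is unproven, and the comparison tests its prediction.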